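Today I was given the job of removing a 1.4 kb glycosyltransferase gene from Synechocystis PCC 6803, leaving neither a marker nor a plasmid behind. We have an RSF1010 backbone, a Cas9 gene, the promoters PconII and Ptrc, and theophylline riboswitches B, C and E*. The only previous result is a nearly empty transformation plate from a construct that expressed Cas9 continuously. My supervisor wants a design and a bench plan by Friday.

That empty plate tempts me to choose the weakest parts available. However, I have roughly twenty chromosome copies to edit, so surviving transformation is only half the requirement. I also need ample Cas9 on induction. PconII reportedly falls short there, C is leaky as well as weak, and E* gives more output than B at the price of more leak.

My choice is therefore Ptrc, its 5′ untranslated region, the constant region, riboswitch B and untagged Cas9, in that order. I will keep the whole leader, since nobody has shown me that the promoter alone is sufficient. LacI and IPTG are unnecessary.

The same plasmid gets my guide and a donor with arms near 350 bp. Because RSF1010 lingers without selection, I will also add PnrsB driving MazF, with an LVA tag to restrain early toxicity. The host already encodes the nickel regulators.

At the bench, I will select without inducer and bring three fresh colonies separately to an OD730 of 0.2. Their fivefold dilutions go onto plates with and without 0.25 mM theophylline. Doubling that would probably just kill more cells. After 10–14 days, I will genotype green, unbleached colonies for absence of the wild-type allele and return mixed ones to inducer. Clean clones go onto nickel without antibiotic. I expect a quarter to three quarters to lose the plasmid, so I will verify several.

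The evidence behind this design is narrow, so I will run a control lacking Cas9 expression. I want many transformants, severe killing on induction and edited survivors. My score for any design is the surviving fraction times the edited fraction among survivors.

Few transformants would suggest leak, and little killing would suggest weak cutting or escape. I would change the guide first. If I cannot, an overly strong guide calls for LVA-tagged Cas9, while a weak one calls for E* behind Ptrc weakened with the BBa_J23104 −10 box.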